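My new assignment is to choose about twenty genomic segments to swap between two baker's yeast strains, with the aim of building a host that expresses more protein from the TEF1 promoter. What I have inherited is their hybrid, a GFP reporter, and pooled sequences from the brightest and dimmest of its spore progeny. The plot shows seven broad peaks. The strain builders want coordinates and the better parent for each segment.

Before sending coordinates, I need to ask what those peaks measure. After one meiosis, each reflects the net effect of a long block. Swapping that block could bring in a harmful allele with the helpful one. Worse, a flat region could hold an excellent allele beside one that cancels it. Sorting the same progeny harder would do little to separate them, so the shortlist needs a better recombined population.

The essential work comes first. I will sporulate the hybrid and run two further cycles of spore isolation, random bulk mating and sporulation. I will keep numbers high and apply no selection, because a good allele could otherwise be lost with a bad neighbor.

From more than a million haploids of a single mating type, I will take about 100,000 cells from each 5% extreme of size-corrected GFP. Two more sorts in each pool's own direction, each after about 20 hours of growth, would help with weak effects. If the builders are in a hurry, I will give up those sorts and keep all three meioses. Both pools get sequenced, along with samples from before and after a sort blind to GFP.

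At every variant I will compute G = 2Σ O ln(O/E), using observed and expected allele-by-pool counts, and attach the sign of the bright-minus-dim frequency difference. After tricube smoothing across about 40 kb, the maxima and minima give candidate positions, and their signs identify the better parent. I will set the cutoff where control peaks number only a few percent of experimental peaks, then test an independent replicate's overlap against permuted positions. The strongest repeatable peaks make the shortlist.

Extra meioses have not helped consistently across labs and might not here. I will compare old and new populations under identical sorting, and test a few swaps before we commit to twenty.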